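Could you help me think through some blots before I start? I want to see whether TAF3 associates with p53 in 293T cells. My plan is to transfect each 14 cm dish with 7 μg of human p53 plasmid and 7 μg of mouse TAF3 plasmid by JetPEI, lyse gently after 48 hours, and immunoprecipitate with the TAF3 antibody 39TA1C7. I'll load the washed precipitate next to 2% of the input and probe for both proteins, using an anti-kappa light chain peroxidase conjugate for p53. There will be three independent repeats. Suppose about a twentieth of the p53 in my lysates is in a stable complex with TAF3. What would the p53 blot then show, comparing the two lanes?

Of every 100 units of p53 in the lysate, the input lane receives two, while five are bound to TAF3 and available for precipitation. If the whole precipitate is loaded, its band can therefore be at most about 2.5 times the input band. Some complex will stay in the supernatant if antibody is limiting, and some will be lost during washing and elution, although a stable complex should largely survive. Recovery of 40% would give equal bands, and 20% would give half the input intensity.

The other 95 units could contribute by sticking to beads or antibody. To rival the true signal, a few percent of that free p53 would have to survive washing. Ordinary background from a cleared lysate is usually well below this, and nothing here suggests that the antibody cross-reacts. A parallel precipitation with an isotype-matched antibody would show the size of that contribution, but it is unlikely to alter the comparison.

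At detection, the eluted antibody heavy chain runs near 50 kDa, almost on top of p53. The anti-kappa conjugate avoids this interference, since it recognises the kappa-bearing p53 primary antibody and shows the precipitating antibody only as light chain near 25 kDa.

The blot should therefore show a clear p53 band at about 53 kDa in both lanes. The precipitate band should be comparable to the 2% input or somewhat stronger, roughly one to two times as intense with good recovery and no more than about 2.5 times from the complex alone.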